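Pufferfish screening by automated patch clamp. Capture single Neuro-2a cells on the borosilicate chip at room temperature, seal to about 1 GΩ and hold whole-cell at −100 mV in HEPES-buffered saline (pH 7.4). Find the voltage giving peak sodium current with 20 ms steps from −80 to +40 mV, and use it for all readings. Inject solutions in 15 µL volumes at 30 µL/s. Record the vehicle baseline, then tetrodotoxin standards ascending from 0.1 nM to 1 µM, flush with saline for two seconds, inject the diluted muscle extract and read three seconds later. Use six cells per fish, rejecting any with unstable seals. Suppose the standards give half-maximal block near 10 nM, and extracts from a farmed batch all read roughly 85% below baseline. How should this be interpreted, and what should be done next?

Taken at face value, 85% inhibition with half-maximal block at 10 nM corresponds to about 57 nM tetrodotoxin in the diluted extract. That conversion assumes that the channels had recovered before the extract was read. However, each cell has just received 1 µM toxin, blocking about 99% of its current, and has had only about five seconds to recover.

A fast flush can replace the solution around a cell, but bound toxin leaves at its own rate. With an affinity near 10 nM and an association rate of roughly one to three million per molar per second, the dissociation rate is roughly 0.01–0.03 per second. Recovery at room temperature therefore has a time constant of around 30–100 seconds. After five seconds, roughly 85–95% block would remain even with perfect washing and a toxin-free extract. For carryover to be negligible, the time constant would have to be under about two seconds. Residual block can thus account for the whole signal, and identical timing explains why every fish reads alike.

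Current rundown could add to the apparent inhibition, even with stable seals. It is unlikely to produce such a large, uniform loss by itself, particularly when the standards give a sensible potency.

The readings most likely reflect toxin remaining from the top standard, and they establish neither that the batch is toxic nor that it is safe. The next step is to run the same sequence with saline in place of extract, which should also read about 85% below baseline. The extracts should then be retested on fresh cells directly after the vehicle baseline, with standards applied afterwards or on separate cells and each response allowed to plateau. Any reused cell needs several minutes of washing and demonstrated recovery to baseline. A known negative muscle extract, with and without a toxin spike, would confirm that the revised assay detects real contamination.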